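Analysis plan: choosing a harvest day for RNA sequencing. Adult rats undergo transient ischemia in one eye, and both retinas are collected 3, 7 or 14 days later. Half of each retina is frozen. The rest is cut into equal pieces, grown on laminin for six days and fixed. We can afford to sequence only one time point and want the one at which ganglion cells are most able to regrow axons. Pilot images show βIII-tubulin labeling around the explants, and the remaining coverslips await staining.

The harvest day will be chosen from counts of GFAP-negative axons. Ischemia increases migration of Müller cells and astrocytes out of explants, and some express βIII-tubulin. Ranking days by labeled area could therefore spend our budget on the peak of glial migration.

Coverslips will be stained for βIII-tubulin, GFAP and nuclei. A blinded scorer will count thin, continuous, tubulin-positive, GFAP-negative fibers crossing a line 200 µm from the edge, around the entire explant. GFAP will be checked at every crossing, because glial processes may reach that far without a visible nucleus. Overlaps will be resolved in confocal sections, since erasing GFAP-positive pixels would also erase axons growing along glia.

We will average five to eight attached explants per retina, then subtract the fellow eye's mean from the ischemic eye's mean. Days will be ranked by this paired difference, with its uncertainty. GFAP-positive outgrowth area divided by explant area, and double-positive cell counts, will be reported separately.

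If no day shows a convincing axonal gain, none will be described as a window of enhanced regrowth.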